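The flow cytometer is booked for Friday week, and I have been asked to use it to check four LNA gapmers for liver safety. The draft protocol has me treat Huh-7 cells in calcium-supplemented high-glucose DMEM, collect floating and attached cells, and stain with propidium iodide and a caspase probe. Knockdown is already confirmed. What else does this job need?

Glucose-fed hepatoma cells get enough ATP from glycolysis to survive considerable mitochondrial damage. Even with good uptake, then, a gapmer that harms mouse liver might give me few stained cells. Galactose removes that cushion, so death and caspase signals should sharpen. I'll treat for two to five days in glucose-free medium containing 10% FBS, 10 mM galactose and 9 mM extra CaCl₂, comparing against untreated cells in that medium. Since the approach is only lightly tested for gapmers, I need healthy untreated cells and clearly separated hepatotoxic and tolerated controls.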